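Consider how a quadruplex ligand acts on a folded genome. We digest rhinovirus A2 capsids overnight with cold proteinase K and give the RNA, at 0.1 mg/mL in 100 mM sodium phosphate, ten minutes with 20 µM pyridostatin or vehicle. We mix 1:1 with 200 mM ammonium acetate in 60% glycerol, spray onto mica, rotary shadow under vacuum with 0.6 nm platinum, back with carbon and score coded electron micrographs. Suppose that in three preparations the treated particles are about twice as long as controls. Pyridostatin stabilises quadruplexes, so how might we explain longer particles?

Once freed from its capsid, your roughly 7,100-nucleotide RNA stays compact through base pairing and tertiary contacts. Extended, it would span micrometres, so particle length reports the outline of a folded object. You have roughly 40 nM genomes, or about 500 ligand molecules per genome, ample to alter that fold. Guanines recruited into a quadruplex must abandon their previous partners, so stabilising a small local structure can release contacts that held distant regions together.

The RNA next meets ammonium, glycerol, mica and vacuum. Ammonium can support quadruplexes and drying can flatten RNA, but both samples get the same treatment. Preparation could amplify a ligand-induced difference in stiffness or adhesion, so the factor of two needn't hold in solution, but it is unlikely to create the difference alone. Platinum adds perhaps a nanometre or two to both, far too little to double particles tens of nanometres long.

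At scoring, a particle might also be two genomes bridged by cationic pyridostatin, or aggregated ligand. Bridging should give fewer, bulkier particles and a range of multimers, rather than a consistent elongation. Widths and shadow lengths in your existing images, plus a ligand-only spray, would check these alternatives.

The likeliest explanation is that pyridostatin traps quadruplexes at the expense of competing pairing and long-range contacts, letting the genome rearrange into a more extended shape. Local stabilisation is entirely compatible with overall expansion. Your images would support a ligand-induced conformational change, though they would not by themselves identify quadruplexes as the binding sites.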